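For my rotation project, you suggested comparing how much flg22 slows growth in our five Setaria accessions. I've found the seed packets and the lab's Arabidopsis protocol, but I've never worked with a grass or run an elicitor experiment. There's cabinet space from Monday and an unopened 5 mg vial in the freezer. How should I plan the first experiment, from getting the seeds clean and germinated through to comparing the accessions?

Start with a pilot on one accession, ideally A10.1 or ME034V if you have them, because Arabidopsis doses and medium may not carry over. Test germination of all five alongside it, and allow about two weeks per run.

- Before Monday, check the species and harvest dates. Fresh Setaria viridis seed is often dormant, and a 24-hour soak in 5% liquid smoke before sterilising helps. Foxtail millet rarely needs this.

- Let the vial warm unopened, spin it briefly, and add 2.2 mL of sterile water for about 1 mM, adjusting for the stated peptide content. Freeze 50 µL aliquots at -20 °C.

- Gently rub off the husks. Sterilise seeds in 10% household bleach with 0.1% Tween 20 for five to ten minutes, then rinse five times with sterile water in the hood.

- Sow three times what you need on half-strength MS, pH 5.7, with 0.8% agar. Use 28 °C days, 22 °C nights and 16 hours of light.

- After three or four days, move seedlings with similar root lengths into individual sterile culture tubes containing 2 mL of liquid half-strength MS, keeping shoots above the surface. Make half the tubes sucrose-free and half with the 1% usual for Arabidopsis. Sucrose can mask flg22 growth inhibition in poppy, so check whether it does in Setaria.

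- In each medium, give twelve seedlings each water, 100 nM, 1 µM or 10 µM flg22, refreshing the medium on day three. Run Arabidopsis Col-0 by your lab's protocol, sowing it first. It responds even with sucrose, so it checks the peptide but cannot validate your medium.

- After seven days, photograph roots beside a ruler, then blot and weigh each seedling without its seed remnant.

For the comparison, choose the medium giving healthy controls and reproducible inhibition, sucrose-free if both do. Use the lowest dose giving clear inhibition, with twelve treated and twelve mock seedlings per accession, randomised positions and three independent runs. Stagger sowing so that all start at the same stage. Plot growth as a percentage of each accession's own mock, and test the accession by treatment interaction on log weights, with run as a block.

If only Arabidopsis responds in the pilot, try the other accessions, then a leaf oxidative burst assay, since plants can detect flg22 without slowing noticeably.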